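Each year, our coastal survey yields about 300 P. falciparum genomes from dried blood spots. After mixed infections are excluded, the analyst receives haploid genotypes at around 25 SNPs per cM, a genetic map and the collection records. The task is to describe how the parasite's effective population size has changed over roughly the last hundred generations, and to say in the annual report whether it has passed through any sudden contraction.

1. Detect identity-by-descent segments with hmmIBD. Alternatives tend to lose short segments at this density, making curves oscillate and older sizes too large. Any replacement needs a simulated grid search of its marker-density thresholds for low, balanced false positive and false negative rates.

2. Run IBDNe on segments of about 2 cM and longer, and inspect the region around generation 20. A dip there can stem partly from immediate relatives, whose segments are less than 1.5 generations old. Accurate calling does not prevent it.

3. Do not raise the minimum to cure the dip. The 50/g cM rule for mean length at age g points toward 2.5 cM segments, but an artifact's position need not match the age of its source. A 4 cM minimum keeps relatives' long segments and costs precision or accuracy further back.

4. Simulate a smooth history using the survey's sample size, recombination rate and SNP density, and store the genealogies. Other labs' findings are mixed, and the supporting simulations are few and omit genotyping error and explicit life-cycle inbreeding, so we need our own check.

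5. Discard true segments younger than 1.5 generations, plus overlapping calls from the same pair. Fit true and called sets both with and without this filter, to distinguish kinship effects from calling mistakes. Expect much of the dip to go, though no general correction factor exists.

6. Score each real pair as total shared cM divided by map length in cM. Survey segments have no known ages, so this fraction is our stand-in.

7. Drop one member of each pair above a threshold and refit, using several values such as 0.5, 0.4 and 0.25. These reach siblings, which clone filtering leaves behind. Try the same thresholds on the simulations, because the stand-in is unvalidated and excessive pruning can push recent sizes upward.

8. Report the general trajectory, noting that close relatives may explain the dip. True contractions do occur, but dating one or announcing a recovery requires outside evidence, even when the dip outlasts clone removal and longer cutoffs.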